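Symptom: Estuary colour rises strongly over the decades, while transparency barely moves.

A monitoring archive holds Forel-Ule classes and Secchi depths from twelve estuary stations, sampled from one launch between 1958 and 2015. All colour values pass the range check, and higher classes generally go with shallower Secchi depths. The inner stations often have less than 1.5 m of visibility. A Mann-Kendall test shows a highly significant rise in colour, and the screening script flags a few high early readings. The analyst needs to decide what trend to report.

Before removing any outliers, check that turbid samples reach class 12 or higher in each year. The scale combines the Forel set (1-11) and the Ule set (12-21), and crews may have carried only the first without noting it. Brown water then went down as 11 or less, or as a blank. Such values pass range checks, and the arrival of the full scale looks like browning. The flagged readings may be the correct ones.

1. Look in the logs for separate numbering of the Ule set and convert it if found. Then set anything outside 1-21 to missing.
2. Pool stations that shared equipment and plot class counts by year. List each year's maximum and its shares of blanks, 11s and readings of 12 or more.
3. Repeat for Secchi depths of 2 m or less. Adjust this cutoff to where Ule classes are common in known full-scale years.
4. Calculate each year's expected Ule count, n × p. Here n is its number of turbid samples, and p is the share of comparable samples reaching 12 in full-scale years. If many are expected and almost none appear, treat the year as probably capped, even without documentation. Extra 11s or blanks add support.
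5. Find when Ule classes become consistent. An isolated early appearance may reflect occasional use.
6. Test the trend from then onward. Drop capped periods entirely, since removing only their turbid rows biases them towards clear water. If too little remains, analyse Secchi depth instead, noting that whole-metre readings can conceal change in very turbid water.
7. Compare periods at matched station, season and Secchi depth. A ceiling lifting everywhere at once, with transparency unchanged, points to equipment. Report the trend with and without exclusion.

If high classes occur throughout, no such exclusion is needed. Green blooms can also be turbid without reaching 12. This advice rests on inference from one coastal programme, with the bias unmeasured, so use step 7 to check it locally.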